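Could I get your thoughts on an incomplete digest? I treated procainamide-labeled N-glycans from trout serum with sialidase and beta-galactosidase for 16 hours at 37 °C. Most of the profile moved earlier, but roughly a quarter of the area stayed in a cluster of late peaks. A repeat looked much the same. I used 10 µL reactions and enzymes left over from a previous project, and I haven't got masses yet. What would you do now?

I'd suspect sialic acids that survived the sialidase, most likely because they are O-acetylated, which is common in salmonid serum. Assuming this is HILIC, those glycans would stay late, and their galactose would remain protected. I'd first run the digest on anion exchange, or get LC-MS, to see whether the cluster is still charged.

These are the causes I'd consider, in order:

- O-acetylation can slow or block sialidases, and shows up as mass increments of 42 Da. Treat an aliquot with 0.1 M NaOH for 30 minutes on ice, neutralize, desalt and redigest. Check recovery on a labeled standard alongside.
- The leftover sialidase may be weak or too specific. Check that it isn't an alpha2-3 specific version, and try fresh Arthrobacter ureafaciens enzyme overnight at pH 5 to 6. Labeled fetuin glycans will test both enzymes, and spiking them into your sample will reveal inhibition.
- The galactose may be inaccessible, which becomes the leading explanation if the cluster is neutral. Antennary fucose and additional galactose caps both occur in fish. Try almond fucosidase before the galactosidase, compare bovine testis and Streptococcus pneumoniae galactosidases, and test alpha-galactosidase separately. The Galbeta1-4Gal cap of zebrafish eggs blocks both the testis enzyme and the fucosidase. Trout serum may not carry it, but if neutral peaks still resist, check for extra antennary hexose by MS/MS before ruling out terminal galactose.
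- The peaks may not be substrates at all. Oligomannose glycans will shift with jack bean mannosidase, while large branched glycans can remain fairly late even when fully digested.

For the next run, I'd set up four tubes: your original conditions, fresh enzymes, base treatment followed by fresh enzymes, and the fetuin control with the old enzymes. Use 20 µL in PCR tubes with a heated lid, since 10 µL can lose much of its volume overnight.

If the cluster remains charged, desialylate with 2 M acetic acid at 80 °C for two hours, dry it down and add galactosidase. Charge that survives this suggests sulfate or phosphate. Keep some untreated material for MS, because base treatment erases the evidence of acetylation.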